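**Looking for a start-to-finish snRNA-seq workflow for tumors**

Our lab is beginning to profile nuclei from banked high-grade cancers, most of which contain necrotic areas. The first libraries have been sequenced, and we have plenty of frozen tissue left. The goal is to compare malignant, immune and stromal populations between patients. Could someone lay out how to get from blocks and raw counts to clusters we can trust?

**Accepted answer**

Your most consequential choice is the mitochondrial filter. Cell death within a tumor can produce mitochondria-rich nuclear profiles, and the standard 5% limit may remove over half a sample, taking many malignant cells with it.

1. Check each block's RNA integrity, aiming for a RIN of at least 7, and save adjacent sections.
2. Correct ambient RNA and remove doublets. Start with floors of 500 UMIs and 300 genes, adjusting to each library's distributions.
3. Calculate 100 × mitochondrial UMIs / total UMIs and **exclude only nuclei above about 50%**. Record what 5%, 10% and 20% would have removed per sample.
4. Run SCTransform with mitochondrial percentage regressed out, then cluster.
5. If a high-mitochondrial cluster remains, give it its own label and subcluster it. Inspect lineage markers, proliferation genes and inferred copy number. Search here first whenever malignant cells seem to be missing.
6. Establish where the death happened. Good RIN and counts argue against degradation. Cleaved caspase-3 staining and a sharply bounded high-mitochondrial area in spatial transcriptomics are more persuasive, since both bypass nuclear isolation.
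7. Retain supported populations, discard low-complexity clusters with no identifiable lineage, and run your main comparisons both including and excluding the high-mitochondrial nuclei.

The 50% figure has had little validation and is not optimized, which is why those checks matter. Stay strict for non-necrotic tissue or when the signal follows poor preparations.

Finally, view the data before integrating. Malignant, myeloid and even T cells can differ by patient, and integration may erase those differences. Run a library pooling two patients beside a library from one of them, and assign nuclei by genotype. If they group by patient rather than library, skip integration. Batch effects can be negligible with parallel processing, but test again for separate runs.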